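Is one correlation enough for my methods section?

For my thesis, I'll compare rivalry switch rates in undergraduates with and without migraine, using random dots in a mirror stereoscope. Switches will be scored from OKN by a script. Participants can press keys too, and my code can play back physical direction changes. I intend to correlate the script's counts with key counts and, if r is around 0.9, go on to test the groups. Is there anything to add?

Add a check that the counts actually agree. At least one OKN detector reaches about that correlation in this kind of experiment while giving slow switchers too many switches and fast switchers too few. People end up looking more alike than they are. There is no established size for the effect, and your script may behave differently, so measure it.

1. In both groups, record OKN during key-reported rivalry and during playback, covering slow and fast rates.

2. Build the reference counts. Accept only changes from one exclusive percept to the other, and time each at the middle of any mixed stretch.

3. Plot script rate against key rate, and separately against the physical reversal rate. Draw y = x and fit each group. This is the most important step: compression puts the slow end above the diagonal and the fast end below it.

4. Match individual events. The 1.5 seconds before a press is a workable window, but position yours from your own lags, and allow for matches that occur by chance. Before blaming smoothing, see whether misses really gather among closely spaced switches. The detector I mentioned catches reported switches just as often beside brief percepts as beside long ones.

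5. Compare hits, false detections, blinks and tracking loss between groups. If the migraine group blinked more, for instance, the script might make different errors for them.

Publish the raw rates whatever you find, and don't trust a fitted correction to give you the true ones.

Then decide from the plots. If points sit on the diagonal, run your test as intended. If only the key plot is flat, noisy reporting could be responsible. If both groups have the same flattened slope and offset against each reference, report the migraine difference as probably underestimated. If their errors differ, or you can't calibrate, the gap might be too small, too big or unreal, so confirm it with another measure before it becomes a thesis claim.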